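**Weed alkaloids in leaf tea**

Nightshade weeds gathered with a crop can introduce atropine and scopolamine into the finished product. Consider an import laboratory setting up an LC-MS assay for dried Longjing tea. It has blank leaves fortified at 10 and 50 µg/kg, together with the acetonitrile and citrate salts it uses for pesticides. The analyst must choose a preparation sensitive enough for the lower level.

Although dry foods are customarily hydrated for QuEChERS, this assay should begin with acetonitrile alone. The buffer sets a pH of about 5 to 5.5, at which more than 99% of each alkaloid carries a charge. Added water markedly lowers the signal, probably by providing a separate layer that holds these ions.

Combine 2.5 g of powder with labeled standards and 20 mL of acetonitrile. Vortex, then shake for 30 minutes to give the solvent time to work. Only then add about 1.6 g of the buffered salts and proceed to centrifugation, cleanup and concentration.

This recommendation has a narrow experimental basis, so each laboratory should test both preparations at equal acetonitrile volumes. Absolute recovery is the raw area from tea fortified before extraction divided by that from extract fortified afterward. Hydration should be adopted only when recovery and raw signal support it. Corrected recoveries cannot settle the choice, because internal standards share the loss. Extraction from actual weed particles needs a separate check against acidified aqueous methanol, using naturally contaminated material.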